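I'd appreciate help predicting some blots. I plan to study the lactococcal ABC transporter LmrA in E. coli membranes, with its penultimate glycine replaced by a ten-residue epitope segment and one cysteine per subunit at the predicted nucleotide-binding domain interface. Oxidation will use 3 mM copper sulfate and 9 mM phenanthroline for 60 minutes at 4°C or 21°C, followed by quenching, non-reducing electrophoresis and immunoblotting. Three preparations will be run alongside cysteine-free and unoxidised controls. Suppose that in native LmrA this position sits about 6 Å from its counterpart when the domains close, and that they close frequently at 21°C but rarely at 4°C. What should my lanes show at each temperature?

A separation of about 6 Å is within reach of a disulfide, given ordinary local flexibility, so each closure offers a chance to link the two subunits. LmrA runs at roughly 65 kDa, and the linked pair should run near 130 kDa, although membrane proteins often migrate a little anomalously.

Your distance and closure rates describe the native protein, so I considered whether the tag could change them. It would have to obstruct the interface or substantially shift the balance between open and closed states. Ten residues at the extreme C-terminus, beyond the conserved ATP-binding motifs, are unlikely to do either, and a modest change in ATP turnover would not alter the pattern.

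The other consideration is that disulfides accumulate, so an hour with strong oxidant can trap even rare closures. To erase the temperature difference, however, the cold reaction would have to approach completion too. Cooling slows the oxidation chemistry as well as the closure, so some dimer at 4°C is much more likely than saturation. This also means that the ratio between lanes will not directly measure closure frequency.

At 21°C, expect a prominent band near 130 kDa with a correspondingly depleted monomer band, probably without complete conversion. At 4°C, expect mostly monomer, with a faint or at least clearly weaker dimer band. The cysteine-free protein should remain monomeric at both temperatures, and the unoxidised mutant should be essentially monomeric, perhaps with a trace of dimer from air oxidation. Quench with EDTA and N-ethylmaleimide before warming the cold samples, so that they cannot cross-link during handling.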